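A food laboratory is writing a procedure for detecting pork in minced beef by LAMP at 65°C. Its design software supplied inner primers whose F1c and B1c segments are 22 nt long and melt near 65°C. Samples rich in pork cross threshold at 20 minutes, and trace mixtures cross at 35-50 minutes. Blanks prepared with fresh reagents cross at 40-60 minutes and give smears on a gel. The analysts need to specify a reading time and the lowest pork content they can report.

Late curves in blanks often arise when primers copy one another, and the long, concentrated inner primers are likely contributors. Because these curves overlap those of trace samples, any cutoff will either miss pork or accept false signal. Improve the primers before fixing the reporting rules.

Shorten F1c and B1c together from their 5′ ends, leaving everything else unchanged. These segments fold back within one strand, which probably explains why they work well below their conventional melting temperature (Tm). Make four pairs, with segment-only nearest-neighbor Tm values near 57, 52, 47 and 40°C, corresponding to roughly 17, 15-16, 14 and 12 nt.

Incubate replicate positives and blanks for 90 minutes. Rank each pair by its worst blank, and take the fastest of the cleanest. If none is clean, change the target site.

Only then dilute pork into beef and test the extracts alongside about 20 pork-free samples. Set the reading time comfortably before any negative rises, and report the lowest content detected reliably by then. Whether shortening alters the detection limit is not established, so this measurement is essential.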